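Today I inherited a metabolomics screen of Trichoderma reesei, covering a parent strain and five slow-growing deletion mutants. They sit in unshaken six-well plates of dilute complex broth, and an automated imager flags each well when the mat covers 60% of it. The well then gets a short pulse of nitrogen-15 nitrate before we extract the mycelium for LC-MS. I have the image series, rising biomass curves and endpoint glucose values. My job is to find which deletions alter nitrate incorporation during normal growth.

The usual approach is to trust equal coverage, backed by growth and glucose, but all three can look fine after free amino acids have run out. Shallow cultures can lose half by 20% coverage. Depletion can sharply raise nitrate use in some organisms and hardly shift it in others, so I can't assume it affects my strains equally.

I'll make remaining amino acids the criterion and use the imager only for scheduling. With broth batch and depth fixed, I'll sacrifice pilot wells of every strain between 10% and 80% coverage. After filtering and precipitating protein, I'll quantify amino acids and ammonium, then divide by the values for uninoculated broth. Each strain gets a trigger that leaves about half or more through the end of the pulse. I must also check whether another nutrient runs out first.

Every experimental well will supply a frozen broth sample for assay. I'll accept 40–70% remaining, confirm that strains match, and report the concentrations. That window is untested, so I'll also pulse some younger wells to see whether labeling has already shifted.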